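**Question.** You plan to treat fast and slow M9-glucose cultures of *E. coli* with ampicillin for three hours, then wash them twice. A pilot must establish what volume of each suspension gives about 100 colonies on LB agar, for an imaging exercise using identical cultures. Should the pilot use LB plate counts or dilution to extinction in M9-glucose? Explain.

**Model answer.** Drug carryover is the obvious concern, but the two washes deal with it.

More subtly, a colony demands both survival and growth in new surroundings, and a test with an added demand overlooks whatever cannot meet it. Small RNA sequencing can likewise miss infected plants, possibly because the host's silencing response is too weak to yield a signal.

Here, LB could miss most survivors from the fast culture and few from the slow one, exaggerating the protection given by slow growth. That would matter if we wanted survival. We want colony yield on LB, however, and cells that fail on the pilot plates would also fail in the exercise.

Use plates. Spread tenfold dilutions of each suspension on LB, calculate colonies per mL, and divide 100 by that figure to obtain the volume.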